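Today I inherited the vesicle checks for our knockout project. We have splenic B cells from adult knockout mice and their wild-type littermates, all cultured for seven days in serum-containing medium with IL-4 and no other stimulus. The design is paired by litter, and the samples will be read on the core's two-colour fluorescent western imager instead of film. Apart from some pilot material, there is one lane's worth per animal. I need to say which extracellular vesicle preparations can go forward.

Most people would start with CD81, reasoning that B cells express it and that a good imager will find it. But what reaches the membrane depends on how the cells were stimulated, whichever instrument reads it. After a week in IL-4 alone, CD9 is reliably detectable in the vesicles, and CD81 and CD63 are not. Those become strong with lipopolysaccharide and with lipopolysaccharide plus IL-4, respectively. We added no lipopolysaccharide, so I could end up failing both genotypes for no good reason. I'll build the check around CD9.

1. I'll clear the medium at 250 × g for 5 minutes, 2,000 × g for 15 minutes and 10,000 × g for 30 minutes, then pellet vesicles at 118,000 × g for 70 minutes. Cell-free medium gets identical handling, because serum can contribute CD9.
2. I'll try the mouse CD9 antibody on pilot material from both genotypes. The evidence for the pattern is limited and qualitative, and our knockout could differ, so the pilot will include CD81 and CD63 too. If some animals yield under 10 µg, I'll also find the smallest detectable load.
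3. I'll load about 10 µg per animal in non-reducing SDS buffer, with littermates side by side, plus cell lysate and the medium control. I'll check loading with Ponceau and wash it out thoroughly before fluorescent detection.
4. I'll cut near 50 kDa, probing the lower piece for CD9 at about 22–27 kDa and the upper piece for calnexin at about 90 kDa to reveal debris.
5. I'll approve preparations with clear CD9 above the medium control and no detectable calnexin, as long as the lysate is calnexin-positive. If CD9 is absent, I'll test a known positive sample before rejecting anything.

My handover will say that missing CD81 or CD63 does not disqualify these samples, and that passing this blot does not promise success in later assays.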